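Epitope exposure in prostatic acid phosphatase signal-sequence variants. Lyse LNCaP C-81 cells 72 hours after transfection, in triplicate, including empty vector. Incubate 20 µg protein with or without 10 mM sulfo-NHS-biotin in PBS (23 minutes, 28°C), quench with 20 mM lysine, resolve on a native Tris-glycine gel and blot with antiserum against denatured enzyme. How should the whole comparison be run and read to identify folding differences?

Your antiserum should favour exposed linear epitopes, but band strength also depends on how much enzyme reaches the membrane. Could one form stay in the well? The enzyme is an acidic dimer of about 100 kDa, and biotinylation removes positive charges, so it should run faster towards the anode. Selective loss large enough to mimic masking is unlikely, and blotting the wells and stacking gel would help reveal it.

Abundance matters more, because 20 µg of lysate need not contain equal enzyme, and twofold differences between constructs are plausible. Each treated-to-untreated ratio cancels this. It doesn't cancel direct modification of lysine-containing epitopes, although identical mature sequences should respond similarly unless their accessibility or processing differs.

Split each lysate, prepared in amine-free, non-denaturing buffer, into treated and mock portions with identical incubation and quenching. Run all variants and empty vector together, alongside a reducing SDS blot of the same samples, within the linear range. Normalize untreated native signal to untreated SDS signal, then compare treated-to-untreated ratios, integrating shifted bands. Faster migration alone is expected. Reproducible differences between variants, with comparable abundance and glycosylation, support altered conformation or assembly, which limited proteolysis can confirm.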